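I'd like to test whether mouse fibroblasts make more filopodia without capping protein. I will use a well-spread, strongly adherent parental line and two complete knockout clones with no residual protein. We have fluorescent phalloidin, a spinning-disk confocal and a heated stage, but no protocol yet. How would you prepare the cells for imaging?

Leftover protein is what most people would ask about, but complete knockouts dispose of that. The less obvious issue is that preparing the sample means choosing a physical support for the very shape you will measure. Whenever a support helps determine the readout, picking the one that gives the tidiest specimens may also suppress the change of interest.

With fibroblasts the tidy choice is fibronectin. Your knockouts can be expected to respond to it with dense stress fibers and more, larger focal adhesions, yet no surplus of filopodia. The likely reason is that a tightly spread cell has too taut a membrane. You would miss a phenotype that shows readily on less adhesive surfaces.

So make the substrate a variable. Use uncoated glass and poly-L-lysine as the main tests, trying 0.01% poly-L-lysine for 30 minutes followed by water rinses. Include fibronectin, 20 µg/mL for one hour, for contrast. Plate each line sparsely on all three at one serum concentration. Once all have attached and parental spreading has levelled off, fix for 20 minutes in warm 4% paraformaldehyde, pipetting gently. Stain, project the stacks, and compare filopodia number and length between genotypes within each surface. Finally, film live cells on the weak surfaces to check that the spikes grow outward and aren't fibers left by a retreating edge.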